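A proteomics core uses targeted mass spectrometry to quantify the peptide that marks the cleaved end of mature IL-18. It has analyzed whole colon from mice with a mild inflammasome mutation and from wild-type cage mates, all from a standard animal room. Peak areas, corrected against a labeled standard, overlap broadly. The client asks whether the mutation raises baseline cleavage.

Each peak counts mature IL-18 regardless of what prompted its production. Commensals induce plenty in both genotypes, so even perfect measurement can miss a mild mutation. Remove microbes, and wild-type signal approaches zero while mutation-driven signal can remain.

It follows that you should measure matched mutants and wild types both germ-free and normally housed. Calculate (mutant − wild type) when germ-free, minus (mutant − wild type) when colonized. A confidence interval above zero supports masking. The evidence is thin, so verify that the wild-type background collapses, and retain colonized groups because some mutations need microbial ligands.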